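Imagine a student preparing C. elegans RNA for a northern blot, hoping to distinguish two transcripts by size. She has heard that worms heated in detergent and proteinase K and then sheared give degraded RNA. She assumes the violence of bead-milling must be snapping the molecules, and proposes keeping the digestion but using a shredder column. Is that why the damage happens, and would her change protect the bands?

She has heard correctly about the damage, but the mill is not responsible. Digested worms give degraded RNA whether they go through a bead mill or a shredder column, while undigested worms chilled in RNAlater come through milling with their RNA essentially intact. Her substitution would still leave her loading fragments. She would not notice when measuring concentration, either, because the yield is similar.

What actually breaks the RNA has not been pinned down. It could be the digestion buffer, it could be heating RNA in the presence of magnesium, or it could be going without the protection of RNAlater. Fortunately, she can get good RNA without choosing among these, because a procedure that avoids all three works. That is also why she should adopt the whole of it.

For her blot, she should abandon the heated digestion and hold the worms in RNAlater on dry ice for 15 minutes. After 2 minutes at room temperature, she should add RLT buffer, bead-mill for 4 minutes at 50 Hz, and column-purify the cleared lysate with ethanol added.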